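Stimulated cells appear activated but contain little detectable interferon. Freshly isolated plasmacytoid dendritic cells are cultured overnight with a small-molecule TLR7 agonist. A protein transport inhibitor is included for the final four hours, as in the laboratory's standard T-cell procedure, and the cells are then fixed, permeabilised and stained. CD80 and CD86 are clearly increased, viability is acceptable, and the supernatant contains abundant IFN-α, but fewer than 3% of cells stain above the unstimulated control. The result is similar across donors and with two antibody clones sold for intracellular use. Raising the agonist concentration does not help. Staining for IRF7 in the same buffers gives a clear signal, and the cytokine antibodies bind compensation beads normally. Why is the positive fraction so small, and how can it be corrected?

The inhibitor is almost certainly going in too late. pDCs make IFN-α in an early burst after small-molecule TLR7 stimulation, largely within the first two to six hours, and then become refractory. By your final four hours, the interferon is already in the supernatant and there is little left to trap. CD80 and CD86 remain high, and more agonist cannot restart production.

For the next attempt:

- Stimulate fresh cells at your usual agonist concentration, add brefeldin A (5 µg/mL) after one to two hours, and fix at five to six hours. Adding it at the outset can suppress the response.
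- Treat an unstimulated control identically, and co-stain for TNF as a second marker of responding cells.
- Keep a separate overnight well without inhibitor for CD80, CD86 and secreted IFN-α.

To confirm the explanation, compare four-hour blocks starting at 1, 2, 4 and 16 hours in one donor. The early windows should give a distinct positive population, although only a proportion of pDCs respond even under good conditions.

If those also fail, check that supernatant IFN-α falls in the blocked wells. If it doesn't, use fresh brefeldin A, particularly if your standard inhibitor is monensin. If it does, try a formaldehyde and saponin cytokine protocol, since neither IRF7 staining nor bead binding shows that the IFN-α epitope survives your buffers.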